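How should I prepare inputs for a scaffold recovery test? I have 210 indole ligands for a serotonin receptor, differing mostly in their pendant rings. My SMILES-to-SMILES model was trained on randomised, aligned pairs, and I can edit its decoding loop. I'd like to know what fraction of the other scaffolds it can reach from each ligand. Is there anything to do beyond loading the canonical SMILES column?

Best answer: Yes, rewrite every ligand so that the indole comes first. Such models seem to carry over the early tokens and make their changes further along. Whenever your canonical string leads with a pendant ring, you encourage the model to retain that ring and replace the indole. Reordering may multiply your sampled recall a few times over.

In RDKit, loop over random RenumberAtoms permutations and export with canonical=False. Compare the indole match in each renumbered molecule with _smilesAtomOutputOrder, and take one string whose leading atoms are the indole. If branches always intervene, take the one that gets through it fastest.

Since you can edit the decoder, also treat the opening indole tokens as already generated. That is a lesser improvement, and you must check that the prefix locks in no substituent and blocks no position of interest. Use multinomial sampling at 1.2, with thousands of draws each.

The explanation is inferred and the evidence is narrow. Try a few ligands both ways, looking for more intact indoles and more known scaffolds, excluding each input's own.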